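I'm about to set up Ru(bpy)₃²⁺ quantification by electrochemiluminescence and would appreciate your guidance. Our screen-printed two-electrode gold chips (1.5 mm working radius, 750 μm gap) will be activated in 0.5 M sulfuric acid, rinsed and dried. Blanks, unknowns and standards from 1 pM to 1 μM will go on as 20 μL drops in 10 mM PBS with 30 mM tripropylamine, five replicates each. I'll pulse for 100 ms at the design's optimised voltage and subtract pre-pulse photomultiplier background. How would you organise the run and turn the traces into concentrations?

This looks like a straightforward external calibration. Tripropylamine is in large excess, so the light should rise with Ru(bpy)₃²⁺ concentration over several decades.

I'd make everything from one batch of PBS and tripropylamine, checking the pH after adding the amine, and prepare tenfold standards freshly in low-binding tubes. Set the photomultiplier gain so that 1 μM doesn't saturate it, then leave it fixed. Run five blocks, each containing a blank, the standards and the unknowns, with a fresh drop and the same delay before every pulse. Randomise the order if each drop gets a fresh chip. If you reuse chips, go from low to high, rinse, and include blanks and a repeated middle standard.

For each trace, subtract the pre-pulse mean and integrate over the same 100 ms window. Then subtract the mean blank integral, since tripropylamine gives a little light itself. Fit log signal against log concentration over the straight region, and invert that fit for the unknowns, reporting replicate and calibration uncertainty. Use three and ten blank standard deviations above the blank for the detection and quantification limits, and dilute anything above the range.

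What gives me pause is the missing reference electrode, because the applied voltage divides between two interfaces and the working potential isn't independently fixed. To spoil the concentrations, though, that division would have to miss the emitting region or differ between standards and unknowns. The voltage is already optimised for this geometry, and every drop has the same buffer and electrode preparation. Even at 1 μM, ruthenium is 30,000 times less concentrated than tripropylamine, so it hardly affects the current or the potential. Any steady offset is therefore built into the calibration, and chip variation will appear in the replicates.

So the ordinary calibration holds, and you can read your unknowns from it using the two-electrode chips as planned.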